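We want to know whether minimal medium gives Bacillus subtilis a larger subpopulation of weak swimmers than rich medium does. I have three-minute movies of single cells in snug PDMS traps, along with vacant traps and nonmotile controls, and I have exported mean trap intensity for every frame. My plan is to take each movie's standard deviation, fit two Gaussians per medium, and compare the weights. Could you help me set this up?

A motile bacterium in a snug trap can pass back and forth between strong and weak motion. Your lower Gaussian could therefore grow simply because good swimmers spend longer in the weak state, with no increase in cells that remain there.

To separate these possibilities, take a rolling standard deviation over about 5 seconds and divide it by a vacant trap's standard deviation. Look for cells that change level. Fit your Gaussians to the pooled rolling values, provided they are bimodal, with every cell contributing equal weight. The intersection of the weighted curves defines "slow." Without two modes, compare the continuous distributions.

Next, calculate the share of windows each cell spends slow. As provisional limits, let over 90% mean persistently slow, under 10% persistently fast, and anything between switching. Compare the persistently slow fraction between media, noting how much of it looks nonmotile. Compare average time spent slow as a separate result.

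Bootstrap cultures and cells for intervals, since overlapping windows are dependent. Quote the three-minute duration, and reanalyze shorter excerpts. A fraction that keeps shrinking with duration is only a ceiling.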